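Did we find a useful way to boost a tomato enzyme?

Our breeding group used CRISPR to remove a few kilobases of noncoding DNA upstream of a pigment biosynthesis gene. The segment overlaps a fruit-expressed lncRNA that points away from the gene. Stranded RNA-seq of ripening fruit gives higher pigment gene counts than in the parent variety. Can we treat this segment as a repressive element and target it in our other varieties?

Best answer: First find out what the additional RNA is. Your edit could have removed the stop signal for an unannotated transcript heading toward the pigment gene. That transcript would now add to the gene's counts, possibly without making any enzyme. The lncRNA's direction is no safeguard, because both strands were deleted.

The key check is a browser view of uniquely mapped fruit reads, split by strand, for parent and edited plants. Include both flanking genes and make low coverage visible. Locate parental transcripts whose starts survive but whose ends were cut away. In edited fruit, does their signal persist all the way to the pigment gene?

If so, test counts between genotypes in retained windows before and after the deletion. Divide by window kilobases and millions of mapped reads to compare the extension with the gene's gain. Confirm continuity with long reads, and examine an organ where the surviving promoter is off.

Evidence is too limited to say how common this is in plants. A confirmed extension leaves normal repression unproven, and restoring a terminator would test whether it causes the increase.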